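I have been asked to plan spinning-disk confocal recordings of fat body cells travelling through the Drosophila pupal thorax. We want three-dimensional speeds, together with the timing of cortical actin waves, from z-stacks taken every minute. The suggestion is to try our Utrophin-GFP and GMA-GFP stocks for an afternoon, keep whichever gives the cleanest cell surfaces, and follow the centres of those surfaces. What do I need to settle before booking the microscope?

Each of these speeds would come from a cell that has been making an actin-binding protein long before it reaches the microscope. The tracking records how that labelled cell moves. In pupal fat body, both GMA-GFP and Utrophin-GFP can change speed while giving good actin images, and optical sectioning does nothing to undo that. An afternoon spent judging surfaces would tell me only which stock is easier to segment.

I will start with LifeAct-GFP instead, because it can label these cells without measurably changing their speed. A small effect is still possible, and I have no check on the line we would order, so I need to build one in.

1. I will express UAS-LifeAct-GFP with Lsp2-Gal4 at 25°C and include NLS-mCherry. Siblings with the driver and red nuclei alone will be my reference.
2. I will follow nuclei in both groups. Green surfaces won't do, because the reference cells have none.
3. I will begin at 16 hours after puparium formation and record for 3 hours, giving both groups the same thoracic field, z-spacing, illumination and one-minute interval. Published two-dimensional speeds from 5-minute frames cannot replace my controls, since longer intervals give lower values and a projection omits movement in depth.
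4. After automatic tracking, I will mend or remove faulty tracks and keep those spanning 1.5–3 hours.
5. I will divide three-dimensional path length by elapsed time, average within each animal, and put a confidence interval on the group difference.
6. I will allow time to score waves by eye, given the non-cortical signal from LifeAct-GFP.

For our purposes I will set the acceptable bias at a tenth of the reference speed. An interval inside that margin means I keep the line, and an inconclusive one means more pupae. A clear shift means retesting at lower expression. I will book enough sessions for both genotypes.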